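Dear colleague,

A root nodule that fails to stain can still be full of the bacteria you marked. Some wild rhizobia drop their marker plasmid while growing without antibiotic, and their descendants may then be credited to a rival strain. A good coloniser ends up looking poor.

Cultured human cells given a gene editor with the reagent polyethylenimine spring a related surprise. The edited share can fall although the edit is permanent and harmless, probably because the edited cells absorbed the most toxic reagent and their neighbours outgrow them.

In both, the population after growth is no longer the one you prepared, and the second suggests that a cost can drive the change. Now to your project.

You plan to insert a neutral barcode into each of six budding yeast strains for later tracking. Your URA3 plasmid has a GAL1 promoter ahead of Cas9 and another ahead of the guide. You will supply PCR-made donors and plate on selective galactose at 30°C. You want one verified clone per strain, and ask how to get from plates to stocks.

Your barcode costs nothing, but installing it does, just as delivery taxes the human cells. Your yeast can also shed part of a construct, since the two promoters can recombine. This probably removes editing machinery while leaving URA3, so, unlike the rhizobia that lose their marker, these cells still pass selection. They grow freely, and choosing them could leave you with six unbarcoded strains.

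With this two-promoter design, large colonies tend to be poorly edited, so take the small ones. Plate thinly enough that crowding doesn't set size, and allow four to five days. Pick eight to twelve small, separate colonies per strain, noting their size before restreaking. Smallness only improves the odds, so screen with primers outside the donor arms and sequence clean positives. Then remove the plasmid and compare each clone's growth with its parent's before freezing it.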